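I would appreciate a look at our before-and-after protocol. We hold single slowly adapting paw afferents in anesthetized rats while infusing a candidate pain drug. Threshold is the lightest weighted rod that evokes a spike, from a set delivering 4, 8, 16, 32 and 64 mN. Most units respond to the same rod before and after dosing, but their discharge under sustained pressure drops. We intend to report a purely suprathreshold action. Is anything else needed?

Yes, you need a finer threshold measurement. Your rods double in force, so a unit shifting from 9 to 15 mN reads 16 both times. Pairing cannot recover that lost information.

Before and after dosing, apply an identical continuous ramp under force feedback, using the same tip on the most sensitive spot. Begin with 0 to 100 mN in 10 seconds, and record the force at the first spike. Make your claim only if the paired ratio's confidence interval excludes an important shift. Keep the rods as a comparison, because evidence for the ramp's superiority remains indirect.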